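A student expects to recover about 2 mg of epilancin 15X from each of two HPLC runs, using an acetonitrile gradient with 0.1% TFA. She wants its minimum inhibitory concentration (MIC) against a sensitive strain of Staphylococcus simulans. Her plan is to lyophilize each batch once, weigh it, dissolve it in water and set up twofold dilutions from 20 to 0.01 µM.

**1. How would her plan misrepresent the peptide?**

It would make it look much weaker than it does after repeated lyophilization from dilute HCl. One drying removes free TFA but leaves trifluoroacetate bound to basic residues, and this is the probable cause of the higher MICs.

**2. What should she add to the plan?**

She should dissolve each dried batch in about 6 mL of 2 mM HCl, freeze it in liquid nitrogen and lyophilize it overnight, completing at least three such rounds. The acid converts trifluoroacetate to TFA, which evaporates. She should budget four to five days, avoid much stronger acid because it can damage dehydroamino acids, and confirm the intact mass at the end.

**3. Can she calculate her dilutions from the original 2 mg?**

No. The chloride salt has a different mass, and transfers lose peptide. She should exchange both batches identically, dissolve them in sterile water, and build her dilution series from concentrations measured in those final stocks.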